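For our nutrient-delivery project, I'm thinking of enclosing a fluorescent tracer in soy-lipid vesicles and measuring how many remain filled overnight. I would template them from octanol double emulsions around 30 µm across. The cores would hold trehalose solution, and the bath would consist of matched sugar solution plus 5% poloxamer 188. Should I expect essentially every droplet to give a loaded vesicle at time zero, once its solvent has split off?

I should measure that starting yield in small, membrane-stained batches at 5% and 0.1% w/v, introducing poloxamer the same way. Glycerol-free preparations at 5% can burst while still releasing their oil. That happens with smaller DOPC/DOPG droplets, although findings differ between labs, so for soy lipids it's a risk to test. I'll distinguish tracer-filled, oil-free vesicles from those still wearing caps. If only the 5% batch breaks, I'll try the salt-free 0.1% formulation with no later poloxamer addition, recount, and start the overnight clock with verified vesicles.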